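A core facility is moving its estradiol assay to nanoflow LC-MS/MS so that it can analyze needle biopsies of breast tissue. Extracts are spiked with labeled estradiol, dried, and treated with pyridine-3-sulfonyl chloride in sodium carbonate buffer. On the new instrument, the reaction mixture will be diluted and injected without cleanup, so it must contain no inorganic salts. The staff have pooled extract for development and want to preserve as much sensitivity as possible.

**1. What should replace the buffer, and why?**

Use quinuclidine free base in acetonitrile, which should give about as much derivative as carbonate. The familiar catalyst 4-dimethylaminopyridine (DMAP) is tempting, but expect only about two fifths as much product with this reagent, or roughly two thirds with dansyl chloride. At constant noise, two fifths of the signal means a quantification limit 2.5 times higher. Labeled estradiol corrects the concentration but cannot bring back that signal.

**2. How should the staff set up and verify the reaction?**

They should add the sulfonyl chloride and quinuclidine solution to dried extract, with enough base to neutralize the HCl released and another equivalent if the reagent is a hydrochloride. Heating at 60 °C for 15 minutes is a starting point borrowed from dansylation. They should then vary base concentration and time in replicate spiked extracts until the product signal levels off.

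A poor reaction can also level off, so they must derivatize equal amounts of estradiol in carbonate buffer, desalt both sets identically, and calculate:

Relative yield (%) = 100 × (product area with quinuclidine)/(product area with carbonate).

The target is about 100%. The areas must be absolute, since a co-derivatized standard suffers the same losses and conceals them.

To separate ion suppression from poor conversion, they should infuse preformed derivative after the column while injecting a reaction blank, and look for a dip at its retention time. Finally, they should send early-eluting base to waste and establish the quantification limit in tissue extract.

**3. How far can this choice be generalized?**

The evidence is limited to relative yields for estradiol from one laboratory. Other analytes or bases need their own comparison, and showing complete conversion requires measuring leftover estradiol. The reagent also matters. DMAP does promote estradiol's reaction with the activated aryl fluoride MPDNP-F, so the base must be chosen for each reagent.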